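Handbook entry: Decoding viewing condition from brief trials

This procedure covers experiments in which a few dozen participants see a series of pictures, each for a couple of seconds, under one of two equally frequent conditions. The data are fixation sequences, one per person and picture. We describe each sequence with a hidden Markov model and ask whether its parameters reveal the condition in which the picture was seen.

A two-second trial contains only a handful of fixations, so the fitted model depends partly on its random initialization. Averaging over pictures does not reliably cancel this.

1. List at least ten seeds in advance and refit everything under each, with matching state counts and ordering. A permutation test alone freezes the fits and so misses their variability.
2. Begin with one principal component, because excess features amplify any leakage.
3. Cross-validate per picture and seed, confining scaling, components and classifier fitting to training data. Scale the conditions together, or labels will contaminate the features.
4. Repeat step 3 for about 2,000 participant-level shuffles that respect the design. Their average should be near 50%, and a clear excess points to leakage.
5. Record all seeds' means, medians, chance levels and p-values, since picking a winner inflates accuracy. Call the outcome fragile when seeds disagree about significance. Stronger effects may be steadier, and this record lets you check.
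6. Analyse fixation counts and durations as well, because gaze can change without being classifiable.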